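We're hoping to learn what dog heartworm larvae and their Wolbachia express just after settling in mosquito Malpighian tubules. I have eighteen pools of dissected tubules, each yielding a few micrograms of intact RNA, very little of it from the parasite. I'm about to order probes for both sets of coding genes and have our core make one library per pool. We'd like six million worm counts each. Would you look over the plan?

Divide the RNA before the core touches it, so that you capture heartworm from poly(A)-selected libraries and Wolbachia from total RNA. Leaving rRNA out of the panel does not ensure that it washes away. The bacterium may return 90% coding reads while just 20-30% of worm-mapped reads from that library are usable, with multimapping rRNA taking a large share. Scarce larvae put you near 20%. Selection gets you close to half, although it sacrifices untailed transcripts.

Build the probes from the annotation you'll count with, screen them against host and target rRNA, and leave genes overlapping rRNA uncounted.

Your read requirement is six million / (worm-mapped fraction × coding fraction). With placeholder values of 0.55 and 0.45, that's about 24 million before duplicates. With total RNA, both could fall, and 0.25 and 0.20 would mean 120 million.

Not every lab sees this penalty, and the evidence is slim. Sequence your weakest pool first against a combined reference, preserve multimappers, and inspect rRNA before updating those fractions. Once the full run arrives, downsample it to verify that gene discovery has flattened.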